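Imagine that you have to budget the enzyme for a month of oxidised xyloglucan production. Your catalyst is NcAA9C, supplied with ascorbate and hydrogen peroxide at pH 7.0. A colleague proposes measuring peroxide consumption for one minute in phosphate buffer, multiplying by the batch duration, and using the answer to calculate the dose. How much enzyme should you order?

Move the reaction into MOPS before you calculate anything. In phosphate, this enzyme starts at normal speed but dies sooner, and its copper is reduced about ten times more slowly. Multiplying that opening rate would leave you short of enzyme.

Measure reduction separately by anaerobic stopped-flow fluorescence, and follow turnover under production conditions until it stops. Add fresh enzyme at the plateau; a restart tells you that enzyme lifetime set the limit. Then divide your product target by the product made per milligram in that first MOPS run, and order that amount.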